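Anyone extracting DNA would expect poor absorbance ratios to mean a useless sample. However, soil-kit extracts from phenolic-rich roots can amplify well despite them, because the contaminants need not inhibit polymerase at working dilution. A quality standard that serves ordinary material can condemn an entire class of usable samples.

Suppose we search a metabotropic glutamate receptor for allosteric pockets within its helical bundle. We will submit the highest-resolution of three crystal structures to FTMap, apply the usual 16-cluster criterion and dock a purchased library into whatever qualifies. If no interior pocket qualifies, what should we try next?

An empty list produced by a borrowed standard may say more about the standard than the candidates, since true cases of an unusual kind fail together. The cluster count is our purity ratio, and trusting it could make us abandon a tractable receptor. Unlike DNA extracts, pockets have no quick trial reaction, so we need a better shortlist.

The soluble-protein threshold of 16 is unsuitable for GPCR allosteric pockets, including intrahelical ones, which can bind potent ligands at 7 to 13 clusters. No lower cutoff has been validated, so proceed by rank.

1. Isolate the seven-helix domain of all three structures and rebuild missing side chains.
2. Run FTMap and FTSite, keeping pockets in either program's top three for any structure.
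3. Sum adjacent hot spots sharing a cavity, starting with centres within 5 Å, and keep those that then reach the top three.
4. Check related receptors with known modulators. If their sites are missed, widen the limit, since deep pockets in this class can rank fourth to sixth in FTMap.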